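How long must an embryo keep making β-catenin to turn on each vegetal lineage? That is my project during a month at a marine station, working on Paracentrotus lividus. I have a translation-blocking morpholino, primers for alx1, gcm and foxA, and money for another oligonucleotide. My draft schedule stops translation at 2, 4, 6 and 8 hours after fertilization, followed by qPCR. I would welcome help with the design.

Above all, add a block before fertilization and another at 20 minutes. Those first minutes produce enough β-catenin for roughly normal skeletogenic transcript levels, even though the embryos end up animalized. Every point on your draft schedule would spare that protein and hide the dependence of alx1.

Buy a complementary photocleavable oligonucleotide, pair it with your morpholino and inject unfertilized eggs. Free the morpholino with 365 nm light in separate dishes before fertilization, at 20 minutes, and at 2, 4, 6, 8 and 10 hours. Confirm that the earliest release matches plain morpholino and silences a reporter bearing the target site. Keep light-only and injected, unlit controls, allowing for late gastrulation in a minority of the latter.

Collect at about 10 hours for activation and 15 for maintenance. For each gene, the earliest release that gives normal expression is an upper bound on the production time needed. Anticipate activation with about 20 minutes for alx1, 6 hours for gcm and 8 hours for foxA. These estimates are lightly replicated, so repeat across spawnings. Report them as production windows, since nuclear activity may continue longer.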